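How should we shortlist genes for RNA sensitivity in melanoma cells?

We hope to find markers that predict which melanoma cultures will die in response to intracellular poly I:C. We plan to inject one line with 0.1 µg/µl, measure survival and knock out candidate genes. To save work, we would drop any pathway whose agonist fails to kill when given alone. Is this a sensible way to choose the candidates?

That filter could discard a pathway you need. In HeLa cells, poly I:C in the medium engages the TLR3 adaptor TRIF and kills very little. Yet TRIF is required, together with PKR, for full, rapid death after injection at 1 µg/µl. PKR renders its signal lethal, at least partly through loss of the caspase 8 inhibitor cFLIP.

You have different cells and a tenth of that concentration, so use the following as a starting design, with TRIF dependence as something to test.

1. Make PKR, TRIF and double knockouts, and follow them over time beside the parental line. Inject both your dose and 1 µg/µl. In HeLa at the higher dose, deleting PKR prevents efficient killing, deleting TRIF saves some cells, and deleting both protects completely.

2. Replace your single-agonist filter with paired stimulation, which is the biggest change. Put gyrase B–PKR into the PKR knockout and compare vehicle, 10 nM coumermycin A1, 5 µg/ml external poly I:C and the two together over 12 hours. The HeLa pattern is about half dead with PKR activation, few with external RNA and nearly all with both. If you see synergy, check that it vanishes without TRIF.

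3. Probe both cFLIP isoforms and cleaved caspase 8 at 3 hours. If the mechanism carries over, silencing cFLIP will sensitise cells to external RNA, and extra cFLIP will partly rescue the combination.

4. Give 20 µM chloroquine or 20 mM ammonium chloride for six hours before injecting. Either lessens death in HeLa. Use stress granule staining to make sure PKR still works.

5. Don't list TLR3 on drug protection alone, since its role is unproven. Require its knockdown to protect as strongly as TRIF knockdown. Before arguing that RNA leaves the cytosol, check leakage by discharging the same dose beside PBS-injected cells and counting IRF-3-positive nuclei.

Keep TRIF on your shortlist until you have tested it with PKR switched on.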